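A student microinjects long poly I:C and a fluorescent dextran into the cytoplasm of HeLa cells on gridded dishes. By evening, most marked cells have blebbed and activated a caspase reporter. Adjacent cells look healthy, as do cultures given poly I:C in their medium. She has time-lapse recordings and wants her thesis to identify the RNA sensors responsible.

**1. Why should she first inject cells lacking TRIF, PKR or both?**

Rapid, complete killing in HeLa needs TRIF, the adaptor for endosomal TLR3, as well as cytosolic PKR. Healthy neighbours argue against leakage but reveal nothing about endosomes within an injected cell. She should include wild-type and MAVS knockout cells and track individuals from 3 to 24 hours, because a late count can conceal protection. Losing TRIF should protect partly, losing both fully, and losing MAVS hardly at all.

She should also inject after six hours in 20 µM chloroquine or, separately, 20 mM ammonium chloride to block endosomal acidification. Stress granules positive for G3BP1 and TIAR would indicate that protected cells still activate PKR.

**2. How can she expose a pathway that seems harmless alone?**

She must combine it with its partner. Short-lived cFLIP restrains caspase 8, so TLR3 signalling barely kills until PKR stops translation and cFLIP runs down.

Poly I:C at 5 µg/ml in the medium should give nuclear IRF-3 without granules. Coumermycin at 10 nM activates a gyrase B–PKR fusion expressed in PKR knockouts. She should apply each alone and both together, include a kinase-dead fusion, and raise the coumermycin dose to check that killing levels off, probably near half. Combined fractional survival below the product of the separate survivals suggests synergy, which should vanish without TRIF.

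**3. What else does she need before naming the sensors?**

She should blot both cFLIP isoforms and cleaved caspase 8. Cycloheximide or cFLIP knockdown should make external poly I:C lethal, while extra cFLIP should partly rescue doubly stimulated cells. Naming TLR3 requires deleting it, since TRIF loss and nonspecific drugs are indirect evidence, and the RNA's route to endosomes is unknown. Meanwhile, she can write that cytoplasmic delivery induced apoptosis, leaving the sensing site open.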